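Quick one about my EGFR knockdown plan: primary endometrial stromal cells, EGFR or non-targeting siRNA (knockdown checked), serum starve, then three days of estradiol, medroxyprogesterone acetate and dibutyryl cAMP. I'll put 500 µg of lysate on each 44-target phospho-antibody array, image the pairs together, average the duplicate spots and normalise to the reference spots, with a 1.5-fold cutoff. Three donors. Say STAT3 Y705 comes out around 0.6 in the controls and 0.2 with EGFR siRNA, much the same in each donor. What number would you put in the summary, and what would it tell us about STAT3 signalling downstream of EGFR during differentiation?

Let's start with the arithmetic: 0.2 divided by 0.6 is 0.33, a threefold drop, well beyond our cutoff and consistent across donors. Exposure differences are unlikely to explain that, because we image the pairs together and normalise to the reference spots.

Now let's write down what the spot measures. Its signal is roughly the amount of STAT3 multiplied by the fraction phosphorylated at Y705. Loading 500 µg equalises total protein, and the reference spots check detection, but neither tells us how much STAT3 is present.

Could abundance move enough? After a ten-minute stimulation we would hardly worry. Here we have three days of differentiation, and STAT3 protein itself rises with progestin and cAMP treatment in endometrial stromal cells. Active STAT3 also promotes its own expression. If EGFR knockdown impairs decidualisation, the controls may accumulate STAT3 while the knockdown cells don't. A roughly twofold difference in abundance is plausible and would leave only a 1.5-fold change in the phosphorylated fraction, while a threefold difference would explain everything. All three donors would reproduce that effect.

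The same timing limits what we mean by downstream. Poorly differentiating cells may secrete less of cytokines such as IL-11, lowering Y705 phosphorylation several steps away from EGFR.

In the summary we'd write that the STAT3 pY705 signal per unit of lysate protein fell to about 0.33 of control, a 67% reduction, at day three. That suggests EGFR is needed for the normal pool of phosphorylated STAT3, but doesn't establish that STAT3 is less efficiently phosphorylated. We should blot the same lysates for pY705 and total STAT3, then divide 0.33 by the knockdown-to-control ratio for total STAT3. A result near one means abundance explains the drop, while one near 0.33 means phosphorylation does. A short EGF stimulation, with and without an EGFR inhibitor, would test the more immediate link.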